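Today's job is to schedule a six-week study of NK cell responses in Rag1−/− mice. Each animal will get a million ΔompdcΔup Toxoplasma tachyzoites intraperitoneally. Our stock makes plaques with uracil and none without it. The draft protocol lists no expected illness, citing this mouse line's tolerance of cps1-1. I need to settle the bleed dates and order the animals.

That safety claim belongs to another strain. ΔompdcΔup starts dividing near 1 µM uracil, roughly thirtyfold below cps1-1. Without reverting, this dose can expand about tenfold and kill Rag1−/− mice within three weeks. Host uracil is the likely, unproven cause.

Before ordering, I will infect fibroblasts with each washed strain, add zero or 0.25–512 µM uracil in twofold steps, and count parasites in 50 vacuoles per culture at 32 hours. If ours exceeds its zero control at much lower concentrations, we should use cps1-1, after a four-week pilot with humane endpoints.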